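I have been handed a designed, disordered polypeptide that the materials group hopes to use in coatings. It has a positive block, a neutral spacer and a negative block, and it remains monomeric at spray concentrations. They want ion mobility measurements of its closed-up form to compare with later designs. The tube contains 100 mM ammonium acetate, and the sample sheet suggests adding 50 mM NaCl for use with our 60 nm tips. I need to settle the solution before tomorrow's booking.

Exchange it into about 20 mM ammonium acetate and skip the NaCl. That is my plan, because attraction between the blocks closes this chain, and dissolved ions screen it. By I = ½Σcᵢzᵢ², the suggested mixture reaches 150 mM, most of it from the volatile buffer. I would get more extended, more highly charged ions, and sodium adducts would not pull them back. Evidence across different chains is thin, so I will also spray the original solution at identical settings and compare intensity-weighted cross-section distributions summed over all charge states.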